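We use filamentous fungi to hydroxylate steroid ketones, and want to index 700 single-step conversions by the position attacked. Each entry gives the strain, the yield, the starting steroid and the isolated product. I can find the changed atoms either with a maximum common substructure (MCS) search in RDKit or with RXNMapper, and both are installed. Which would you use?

Best answer: Your entries show something being gained without showing where it came from. Any tool that assigns origins can be misled by that, particularly if the starting material already holds a similar piece. It may "move" that piece and report changes at both ends of the journey.

A steroid ketone offers just such a piece. Should its oxygen be assigned to the new hydroxyl, a strain that attacks only C11 could be indexed as also acting at C3. Selective strains would look unselective, and you might pass them over.

In drug-metabolism pairs lacking co-reactants, RXNMapper gives substantially fewer exact site labels than MCS and many more partly correct ones, probably for this reason. LocalMapper matches MCS, so it isn't a verdict on learned mappers as a class. The evidence is limited to one database, and your fungal set needs its own check.

I'd use MCS, labelling the carbon that gains the oxygen. Run both tools on a random sample with positions assigned by hand, and keep separate totals for exact, partial and neighbour-only matches. Then follow the ketone oxygen in each partial match. If it lands on the new hydroxyl while the ketone survives in the product, reject that mapping.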